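Promoter models are supposed to predict expression before anything is built. For T7 promoters in E. coli, the usual ones overestimate repression, because output continues even with saturating repressor. That floor rises with promoter strength and polymerase supply, possibly because polymerase slips in after DNA replication.

My other reading concerned mapping a neuron's inputs. A tracer should enter only genetically selected cells, but apparently a trace of its receptor, made where it should be off, admits it to neighbours, which get counted as connections. In both cases, nominal silence leaves enough to matter.

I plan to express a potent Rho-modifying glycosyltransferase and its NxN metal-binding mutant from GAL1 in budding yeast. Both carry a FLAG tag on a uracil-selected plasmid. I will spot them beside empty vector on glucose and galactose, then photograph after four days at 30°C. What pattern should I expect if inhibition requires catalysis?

My design assumes clean negatives, yet a small remainder becomes visible whenever something multiplies it. GAL1 on glucose corresponds to the repressed T7 promoter, and an enzyme that modifies many targets is, like the tracer's receptor, effective in traces. Induction could similarly multiply any activity left in NxN. I could mistake the real effect for bad pipetting and then dismiss catalysis.

So I expect that wild type may already grow poorly on glucose, and that neither may grow on galactose. Related enzymes behave this way, though leak and residual catalysis are only the probable explanations. Unlike stray neurons, this background can't be subtracted from an empty spot. I'll match fresh glucose cultures at an OD600 of 1.0, use independent transformants, and compare wild type with NxN on glucose first. A gap there supports catalytic dependence, even with equal inhibition on galactose.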